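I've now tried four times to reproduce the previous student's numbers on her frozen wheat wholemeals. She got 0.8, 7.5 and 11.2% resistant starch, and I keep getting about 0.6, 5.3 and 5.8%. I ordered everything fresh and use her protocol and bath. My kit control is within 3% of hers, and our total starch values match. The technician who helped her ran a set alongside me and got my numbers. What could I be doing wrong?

Probably nothing. Your control matches hers, total starch agrees and the technician gets your numbers, so the likeliest difference is your fresh pancreatic α-amylase.

Lots with the same labelled activity can differ twofold on wheat wholemeal while the kit control barely moves. Something in wholemeal may hinder certain lots, though the cause is uncertain. Your results are about 25, 30 and 50% lower, which fits a lot effect, since that varies between flours, and argues against a simple calculation factor. The top sample has fallen so close to the middle one that I'd also check its label and amylose content, although the lot alone could do that.

My next suspect is particle size. Coarse wholemeal shields starch from the enzymes, so finer grinding lowers resistant starch without changing total starch, and the ready-ground kit control would never show it. If the material was remilled, or she assayed a coarser grind than she archived, you could both be right. Scooping from a bag that has segregated can also contribute.

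Third is a change since she measured them. Dry, sealed flour usually keeps well frozen, but thawing or condensation could have let moisture and the flour's own enzymes act. Look for clumping and off smells, measure moisture and ask about freezer failures.

Start with her notebook, checking the α-amylase lot, mill, screen and any drying or heating, and recalculate from her raw absorbances. Then run the well-mixed frozen flours in triplicate with her lot and yours, keeping all other reagents the same. If hers is gone, borrow another, though a match with yours won't rule out hers being different. Add retained grain, if there is any, freshly milled through 1.0 and 0.5 mm screens. If the numbers follow the enzyme, it's the lot. If only the coarse grind restores her values, it's particle size, and if fresh flour does so at the same grind as the frozen, it's storage. Without grain, regrind some frozen flour to see how sensitive it is.

If it's the lot, or nothing restores them, stop repeating. Use your values as the baseline, record the grind and enzyme lot, and reserve enough of that lot for the project. Avoid pooling the two datasets or converting them with one factor. Before claiming a fold difference between flours, check it with a second lot and claim only what both support.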